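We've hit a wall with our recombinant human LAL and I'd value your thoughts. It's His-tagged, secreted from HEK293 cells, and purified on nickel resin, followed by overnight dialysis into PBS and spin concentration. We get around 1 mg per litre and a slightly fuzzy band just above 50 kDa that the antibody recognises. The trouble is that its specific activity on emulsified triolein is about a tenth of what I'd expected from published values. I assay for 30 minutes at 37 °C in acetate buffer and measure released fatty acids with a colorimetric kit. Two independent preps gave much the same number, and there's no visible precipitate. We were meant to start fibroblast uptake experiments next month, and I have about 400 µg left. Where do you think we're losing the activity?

I'd suspect the assay first, then the PBS dialysis. Published LAL activities depend heavily on how the substrate is presented, and your fuzzy band is what glycosylated LAL should look like.

1. The assay may be underreading. Match the published emulsion and pH. LAL needs negatively charged phospholipid for full activity, so if you emulsify with phosphatidylcholine alone, compare that with 300 µM triolein in 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). Pure enzyme also readily saturates the emulsion surface and sticks to plastic when diluted. Dilute in 0.1% fatty acid free BSA, and test a hundredfold enzyme range at 5, 15 and 30 minutes. Make oleate standards in the complete reaction mix, since acetate buffer and detergent can upset the kit.
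2. Purification may be inactivating it. LAL is more stable at mildly acidic pH and can lose activity without precipitating. Desalt straight after elution into about 20 mM citrate, 150 mM NaCl, pH 5.5 to 6, and freeze single-use aliquots.
3. Concentration may be producing soluble aggregates. Check by size exclusion, and concentrate less if you find them.

The quickest test is to run yours beside commercial LAL or sebelipase alfa, on both triolein and 4-methylumbelliferyl palmitate. If both enzymes read low on triolein, it's the assay. If only yours does, follow activity per amount of LAL through medium, eluate, dialysate and concentrate in a small new prep.

Meanwhile, 400 µg is plenty for a pilot uptake. Try 1 µg/mL overnight on LAL-deficient fibroblasts, with and without 5 mM mannose 6-phosphate.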